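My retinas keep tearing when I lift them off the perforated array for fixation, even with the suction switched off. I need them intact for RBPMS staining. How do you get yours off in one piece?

Float the retina off with a little fluid from underneath. Suction draws tissue into the perforations, and it stays lodged there after the pump stops, often with some negative pressure still trapped in the line.

First vent the suction line to atmosphere, with its open end at bath level so it can't siphon. Fill the chamber generously, remove any harp and wait two or three minutes. Then use a 1 ml syringe to ease bubble-free Ames into the lower chamber with its other port closed, a few tens of microlitres at a time. Go gently, because the perforated foil is fragile too. As the edges rise, direct a soft stream from a pipette under them and work inwards. Collect the free retina in a wide-bore transfer pipette, rinsed with 1% BSA so it won't stick.

Flatten it ganglion side up on a membrane filter, fix in 4% paraformaldehyde for about 30 minutes at room temperature, and wash in PBS. An asymmetric notch and a photograph taken on the array will help you match the staining to the electrodes later.

If it still tears, look at where. Damage over the perforations, or a matching pattern of holes in the RBPMS staining, suggests too much suction during recording. Use the least that gives stable spikes, often around 10 to 20 mbar, and back it off once contact is established. Sticking across the whole surface suggests coating or residue, so omit any polylysine and clean the array with an enzymatic detergent approved by its manufacturer. Tears running in from the edge usually start at dissection nicks, which clean cuts with a fresh blade will reduce.

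As a fallback, mount the retina with its photoreceptor side on a permeable, transparent PTFE membrane before recording, then lift and fix the two together after the same backflush. I'd avoid fixing on an array you plan to reuse, since residual fixative can harm the next preparation.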